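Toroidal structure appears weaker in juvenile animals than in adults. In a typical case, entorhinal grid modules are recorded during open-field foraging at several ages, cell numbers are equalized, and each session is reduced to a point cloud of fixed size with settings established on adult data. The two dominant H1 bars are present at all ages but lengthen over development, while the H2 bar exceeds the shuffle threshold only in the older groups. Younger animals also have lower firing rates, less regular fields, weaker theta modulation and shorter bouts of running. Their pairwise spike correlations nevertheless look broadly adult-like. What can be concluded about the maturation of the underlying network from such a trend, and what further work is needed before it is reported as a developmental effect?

The trend shows that the torus becomes easier to detect with age, but not yet that the network matures. Lower rates, irregular fields, weaker theta and shorter runs can all shorten bars, and H2 usually fails first. Two H1 bars and adult-like correlations are compatible with an early torus, though they do not prove one.

Before reporting a developmental effect, I would do the following:

1. Degrade adult data to juvenile quality, which is the most informative test. Thin spikes to match rates, and match speed, bout length, coverage and usable duration. If H2 disappears, data quality is sufficient to explain the trend.
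2. Simulate a fixed torus with each age's rates, field variability and theta modulation, shared across cells. This shows how often an intact torus would be detected.
3. Vary smoothing, activity selection and point count across all ages, since adult settings may disadvantage juveniles. Keeping the most active vectors probably works by picking out peaks of shared oscillations, so it may help less when theta is weak. That is uncertain in juveniles, so report each age and its simulation under both this rule and an equally large random selection. Recheck module assignment too.
4. Decode the two circular coordinates, and test whether they are jointly covered and whether cells retain their phase relationships across environments or sleep.
5. Model bar lifetimes relative to each session's shuffles against age, with animals as replicates. Significance in only one group does not establish a difference.

A deficit that survives these controls supports maturation of the population structure, though not necessarily of connectivity. Otherwise, report increasing detectability with age.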